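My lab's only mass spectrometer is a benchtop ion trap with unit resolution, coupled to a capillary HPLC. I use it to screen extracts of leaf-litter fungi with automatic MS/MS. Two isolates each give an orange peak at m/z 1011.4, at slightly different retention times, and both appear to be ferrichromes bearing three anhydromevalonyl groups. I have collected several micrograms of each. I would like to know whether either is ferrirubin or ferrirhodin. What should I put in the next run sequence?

Your next sequence should contain iron-free portions of both fractions. Collecting more scans of 1011.4 will not settle the matter, because that ion contains iron and the isomeric complexes break up similarly. The free ligands differ enough in their overall patterns for your trap to be useful.

1. Test the preparation on a small share of each fraction, since it was devised for far larger quantities. Incubate in water with excess 8-hydroxyquinoline (60 °C, 30 minutes), extract with chloroform five times, and pass the aqueous phase through a C18 desalting step.

2. Inject each separately with positive electrospray. Locate the new peak at m/z 958.5, corresponding to a drop of 52.91 Da. Target this [M+H]⁺ ion explicitly so that the software does not choose a metal adduct.

3. Acquire MS/MS at about 35% normalized collision energy, and bracket that value in further scans to make sure your reading is stable.

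4. Read a busy spectrum with intense 828.4 as trans, meaning ferrirubin. This fragment has lost an internal hydroxyornithine (130.074 Da) but none of its three acyl groups. Look also for 716.3, from loss of acylhydroxyornithine, and weaker signals at 759.4 and 629.3, where serine leaves with an acyl group or acylhydroxyornithine.

5. Read a spectrum consisting mainly of 846.4, 734.4 and 622.3 as cis, meaning ferrirhodin. These are consecutive anhydromevalonyl losses of 112.052 Da.

6. Never rely on the mere presence of 828. The cis ligand weakly loses acyl plus water (130.063 Da), and your instrument cannot separate that product from the trans ion. Its strength and companion peaks must carry the decision. If you can, have another laboratory measure the precursor-to-fragment difference at a resolving power of about 100,000.

7. If losing hydroxyornithine raises the possibility of an ester-linked compound, check stability at pH 12 for one hour. An ester is unlikely to survive.

Label the results as MS/MS assignments. The rule comes from a small set of high-resolution spectra and has not been tried on mixed cis/trans molecules, so run standards on your own trap if either pattern is ambiguous.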